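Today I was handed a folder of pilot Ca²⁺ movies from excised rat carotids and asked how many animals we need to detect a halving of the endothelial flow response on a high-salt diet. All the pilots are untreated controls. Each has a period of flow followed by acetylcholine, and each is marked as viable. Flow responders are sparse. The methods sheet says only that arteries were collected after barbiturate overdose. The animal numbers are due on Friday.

My calculation depends on the control mean, and this one looks wrong. At 2–2.5 dyn/cm², I would expect almost every cell to respond. If I plug in a value near zero, I will request a huge cohort to detect the loss of something already missing.

I need to know which barbiturate they used. Pentoject can all but erase flow signalling even in washed arteries, although Euthatal, also pentobarbital, does not. The viability marks cannot reassure me, since applied acetylcholine still works, apparently by bypassing the release of the cells' own supply. Treating both diet groups alike could just flatten both.

I will get the brand, manufacturer, batch and excipients from the animal unit and verify the perfusion. Because the brand effect comes from a single laboratory, I will also ask for a few rats killed by approved CO₂ exposure and a few given that product, with flow and 100 nM acetylcholine scored separately. If CO₂ preserves flow responses, I will specify it throughout and take my mean and variance from new CO₂ pilots. Friday's number may have to wait.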